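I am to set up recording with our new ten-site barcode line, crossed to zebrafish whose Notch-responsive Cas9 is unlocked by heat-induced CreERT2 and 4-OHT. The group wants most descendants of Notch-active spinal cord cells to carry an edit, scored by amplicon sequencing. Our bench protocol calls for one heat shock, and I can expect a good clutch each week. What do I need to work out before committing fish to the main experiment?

My first instinct is that one shock should do, since Cre excision is permanent. But permanence only helps the cells in which excision happens. With the four-site barcode and this kind of Notch recorder, one shock edits roughly a fifth of mappable brain barcodes in marker-selected fish. If ours behaves similarly, I would mistake weak induction for an absence of signalling.

Adding two more widely spaced shocks is not the answer there, as it looks barely better on a gel. An early shock followed by many short pulses brings editing to roughly four-fifths. That benefit isn't established for a different barcode design like ours, so I will try the complete schedule against our own.

1. I will split one clutch, giving half our bench protocol and half the cycling schedule, with 4-OHT matched between them.
2. The cycling half gets 35 minutes at 37°C at 8 hours post-fertilization, then a night in 10 µM 4-OHT at 28.5°C.
3. At 24 hours, I will place each barcode carrier in its own PCR tube with 100 µl of 10 µM 4-OHT in embryo medium.
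4. The thermocycler will run 16 rounds of 25 minutes at 37°C and 45 minutes at 28.5°C. I must refresh the drug after round four.
5. Afterwards, the embryos spend four hours in dishes of 10 µM 4-OHT at 28.5°C.
6. At three days, I will take several embryos per group that carry both transgenes, whether or not their Cas9 marker is on, and compare sequenced edited fractions in the spinal cord.

Loss rates during cycling aren't established, so I will keep a tally from the first shock. I also expect a cost, because cycling favours deletions across several sites and erases clone detail in the four-site system. We only need edited or unedited. If the cycled half shows clearly more editing, that schedule goes into the main experiment.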